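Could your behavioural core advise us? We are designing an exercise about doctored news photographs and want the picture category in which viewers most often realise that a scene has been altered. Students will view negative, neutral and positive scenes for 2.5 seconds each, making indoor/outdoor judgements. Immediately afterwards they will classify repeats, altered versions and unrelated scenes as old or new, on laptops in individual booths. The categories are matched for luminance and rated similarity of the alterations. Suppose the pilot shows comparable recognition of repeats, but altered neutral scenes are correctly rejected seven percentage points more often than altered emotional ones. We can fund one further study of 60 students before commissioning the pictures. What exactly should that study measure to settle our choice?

Start with a student who sees a scene for 2.5 seconds, decides whether it is indoors, and later meets an altered version. She might remember the original and notice the change, so she presses new. She might remember nothing and also press new. Or she might notice the change, reason that it is basically the same photograph, and press old. Your pilot scores the forgetting as a success and the last kind of noticing as a failure.

Comparable recognition of repeats makes wholesale forgetting of neutral scenes a less likely explanation for the seven points. It doesn't tell us what happens when a picture only partly matches memory, though. An altered neutral scene may simply seem unfamiliar, while an emotional one keeps its recognisable gist even when the change is spotted. The category with more rejections could therefore produce fewer realisations.

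Luminance and the size of the alterations worry me little, since you have matched them. The booths limit distraction, and the immediate test applies equally to all categories. Repeating the same task with more students would mainly sharpen an ambiguous number.

The information is lost at the keypress, so that is where I would intervene. Offering same, altered and completely new lets students report what you care about. They may also guess altered whenever a picture feels vaguely familiar or dramatic, so those responses need a baseline.

I would run all 60 students with those three options, keeping the viewing task unchanged. For each category, measure the proportion of altered scenes called altered, minus the proportion of exact repeats called altered, and commission the category scoring highest. As precautions, rotate scenes through the test conditions across students, and confirm that the winner isn't also attracting more altered responses to unrelated scenes. I am confident this measures your goal better, but I wouldn't yet bet on neutral winning, and a small difference may remain unresolved.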